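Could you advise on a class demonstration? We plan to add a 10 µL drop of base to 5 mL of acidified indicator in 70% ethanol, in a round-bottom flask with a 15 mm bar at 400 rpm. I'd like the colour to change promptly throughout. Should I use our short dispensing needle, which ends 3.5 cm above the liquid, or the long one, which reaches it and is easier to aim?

Your needles differ in how far the drop travels before landing. Although a drop carries little energy, its arrival can decide where it starts mixing. After a fall it probably enters the main circulation, and without one it probably loiters on top. The long needle would therefore leave your class watching streaks for perhaps fifteen seconds, and thinking that neutralisation is slow.

Use the short one, and expect a change within a few seconds. At your speed, that fall cuts mixing time about fivefold, as much as you could hope for by turning the stirrer up to 800 rpm. Don't slow the bar for a clearer view, because the advantage disappears around 200 rpm. Before the lesson, clamp each needle in turn, film four additions at each of 200, 400 and 800 rpm, and put both height and speed on the instruction card.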